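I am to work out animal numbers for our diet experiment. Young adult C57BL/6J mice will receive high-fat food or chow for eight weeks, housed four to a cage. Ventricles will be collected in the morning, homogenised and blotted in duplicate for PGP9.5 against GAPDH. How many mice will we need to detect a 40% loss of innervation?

Entering 40% as the effect size assumes that all the signal belongs to the cells I care about. Yet expression maps are incomplete, and faint sources are easily left off. The Pdx1 promoter is supposedly confined to pancreas and nearby gut, but can malform embryonic lungs when it drives the growth factor FGF10, probably by sustaining cells in which it is briefly active.

My faint source would be muscle, which vastly outweighs nerve. Its contribution would dilute any loss, leaving me with an underpowered experiment and false reassurance about the diet.

Cardiomyocytes do make PGP9.5, an estimated 70–85% of the total in healthy mouse myocardium. Losing 40% of the nerves would lower the band by about 12% at most, and a modest change in muscle could mimic or cancel that. No number of mice makes this an innervation assay.

I'll pilot sections stained for PGP9.5, troponin T and tyrosine hydroxylase, measuring fibre area outside myocytes per myocardial area, plus myocyte size. The variation in density between hearts and cages will set our numbers.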